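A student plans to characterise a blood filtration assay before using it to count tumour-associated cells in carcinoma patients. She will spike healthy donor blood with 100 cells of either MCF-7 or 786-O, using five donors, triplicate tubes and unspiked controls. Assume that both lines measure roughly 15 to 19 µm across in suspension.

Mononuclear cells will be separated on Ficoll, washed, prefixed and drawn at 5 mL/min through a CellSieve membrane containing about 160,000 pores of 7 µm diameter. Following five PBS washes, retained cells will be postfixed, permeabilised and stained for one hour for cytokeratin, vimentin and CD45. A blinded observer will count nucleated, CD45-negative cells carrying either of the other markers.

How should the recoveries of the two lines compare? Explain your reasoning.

Recovery depends on a cell reaching the Ficoll interface, surviving the washes, staying on the membrane and being recognised. At 15 to 19 µm, both lines are more than twice the pore diameter, and prefixation stiffens them against squeezing through. One hundred cells also occupy a negligible share of 160,000 pores, so retention should be high for both.

One concern is that these lines have abnormal chromosome complements, which can enlarge nuclei and make cells easier to trap. The membrane responds to size and deformability, however, and the sizes are already matched. To separate the recoveries, a nuclear difference would have to let a substantial fraction of one fixed line pass through an opening less than half its width, which is unlikely. Smaller cells in patients could be retained less well, but that does not affect this comparison.

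Detection could also differ, because MCF-7 is strongly cytokeratin-positive with little vimentin, whereas 786-O is rich in vimentin and may stain more weakly for cytokeratin. That would matter if cytokeratin were required. Here either marker qualifies, so both lines should be counted. Occasional vimentin-positive leukocytes with weak CD45 staining could inflate the counts, but they would affect both sets and appear in the unspiked controls.

Finally, differences in buoyancy or clumping could alter losses before filtration. Both lines should mainly collect with the mononuclear cells, and although MCF-7 tends to clump, a well-dispersed spike should leave only a modest difference.

The two lines should therefore give similar recoveries. Both will probably fall short of 100%, with more loss during Ficoll separation and washing than at the membrane. The clear difference should be in staining, with MCF-7 identified mainly by cytokeratin and 786-O mainly by vimentin.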